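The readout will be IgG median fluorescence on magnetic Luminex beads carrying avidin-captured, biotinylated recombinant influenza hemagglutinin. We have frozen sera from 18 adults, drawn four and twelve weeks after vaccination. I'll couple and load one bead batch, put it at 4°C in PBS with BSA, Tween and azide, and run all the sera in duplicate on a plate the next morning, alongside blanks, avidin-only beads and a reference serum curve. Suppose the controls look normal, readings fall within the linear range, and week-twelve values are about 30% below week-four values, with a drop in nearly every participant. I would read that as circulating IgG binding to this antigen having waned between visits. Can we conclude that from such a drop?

The claim requires that the difference between visits originate in the participants' blood, so the issue is whether anything in the assay could selectively lower the week-twelve readings.

Overnight bead storage could allow some antigen to detach or change conformation. However, avidin holds biotin far too tightly for appreciable loss overnight at 4°C, and the buffer is mild. Both visits also meet the same beads on the same morning, so any deterioration would be shared. A change in antibodies against avidin or the bead surface would appear on the avidin-only beads.

The sera do differ in storage time, but frozen IgG is stable over an extra eight weeks, and any loss in the older, week-four samples would shrink the decline. Competition from vaccine-induced IgM would likewise be stronger at week four and work against the result. Saturation is addressed by the readings falling within the linear range.

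Plate position could coincide with visit, but this is an endpoint measurement of tightly bound complexes, taken bead by bead. Small differences in bead recovery or reading time should not shift the median by 30%, and a handling fault that large would have to follow the week-twelve wells while sparing the controls. Random well variation would not lower nearly all 18 pairs.

That leaves the meaning of the signal. Fluorescence reflects both antibody abundance and avidity, and it does not establish neutralization or protection. Your wording claims only reduced IgG binding to this antigen, which is what the assay measures. The timing also makes sense, since IgG has a half-life of about three weeks and the early burst of antibody production should have subsided by week four.

Run the plate as planned. Given that result, you can conclude that circulating IgG binding to this hemagglutinin waned between weeks four and twelve.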